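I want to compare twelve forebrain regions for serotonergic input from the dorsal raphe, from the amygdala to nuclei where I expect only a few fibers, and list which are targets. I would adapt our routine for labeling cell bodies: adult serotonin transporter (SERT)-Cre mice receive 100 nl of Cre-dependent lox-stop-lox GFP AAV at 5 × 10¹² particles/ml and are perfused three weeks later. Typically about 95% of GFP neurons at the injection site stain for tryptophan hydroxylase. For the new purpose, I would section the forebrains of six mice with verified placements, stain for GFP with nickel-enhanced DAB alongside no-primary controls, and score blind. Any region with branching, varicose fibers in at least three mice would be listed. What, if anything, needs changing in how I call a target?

Your rule asks only whether fibers are present, so in the sparsest nuclei a single axon per mouse could decide it. What else could put one there? Requiring branches and varicosities deals reasonably with passing axons, verified placements limit labeling of the wrong nucleus, and the no-primary sections catch staining unrelated to the primary antibody.

That leaves real GFP in the wrong neurons. Your 95% is excellent for cell bodies, but if you label a thousand cells, about fifty aren't demonstrably serotonergic. Some may simply stain poorly for tryptophan hydroxylase. But lox-stop-lox vectors can also express without Cre, through read-through or loss of the stop cassette during production, and you're injecting 5 × 10⁸ particles. Nickel-DAB could then reveal weakly expressing cells that never entered your routine count.

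Would those cells reach the forebrain? Dopamine, GABA and glutamate neurons in and around the dorsal raphe do project there. They would hardly explain a dense amygdala plexus, but they could supply every fiber in a sparse nucleus. And requiring three mice won't help, because the same cell types would send axons to the same places each time. A blind scorer would see convincing fibers, and the no-primary sections would be clean.

So the rule needs changing, in two ways. Inject a few Cre-negative littermates with the same lot and dose, and process and score them blind with the rest, to see what leak alone produces in each region. Then, since that won't reveal Cre activity in nonserotonergic cells, double-stain spare sections from the sparse regions for GFP and SERT. List a region when its fibers clearly exceed the Cre-negative level in at least three mice and, where fibers are few, are also SERT-positive. Report any others with fibers as unconfirmed.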